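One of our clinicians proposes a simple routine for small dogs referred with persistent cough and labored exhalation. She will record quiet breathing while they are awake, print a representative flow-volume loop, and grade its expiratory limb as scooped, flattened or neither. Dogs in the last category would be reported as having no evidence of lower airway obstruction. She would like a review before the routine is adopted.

Add flow-time and volume-time plots to every report, and drop the inference that an unscooped loop argues against obstruction. Small dogs with severe bronchomalacia and expiratory effort would land in her "neither" category. They release most of the breath rapidly, then spend roughly three quarters of expiration at low flow. So little air leaves during that period that the printed loop barely shows it.

Two calculations on 5–10 clean, repeatable breaths clearly distinguish such dogs from healthy ones. The first is the time between flow falling below 25% of its expiratory peak and the end of expiration, divided by total expiratory time. The second is the area under the expiratory volume-time curve, drawn from tidal volume down to zero, as a percentage of tidal volume multiplied by expiratory time.

She should keep noting scooping, which remains a sign of bronchitis. I recommend adopting the routine with both numbers added, provisionally flagging a fraction above 0.14 or an area of 31% or less, and letting bronchoscopy decide whether bronchomalacia is present.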